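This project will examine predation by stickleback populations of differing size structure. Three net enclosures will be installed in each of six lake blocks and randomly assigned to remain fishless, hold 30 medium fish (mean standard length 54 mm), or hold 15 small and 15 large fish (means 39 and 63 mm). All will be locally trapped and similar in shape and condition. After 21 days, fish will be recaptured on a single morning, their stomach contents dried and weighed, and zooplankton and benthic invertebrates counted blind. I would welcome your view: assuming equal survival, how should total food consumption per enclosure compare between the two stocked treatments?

Let's imagine we finish with good survival and sensible fishless controls, yet draw the wrong conclusion about size structure. What could those checks have missed? One candidate is the stocking itself, because mass rises roughly with the cube of length, so equal numbers need not mean equal biomass.

We can put that on the board. Taking a 54 mm fish as one unit, a 39 mm fish weighs about 0.38 and a 63 mm fish about 1.59. Fifteen of each gives 29.5 units against 30. The mixed group's shorter mean length, 51 mm, almost exactly offsets the curvature. Spread within the classes shifts this slightly, but with similar shape and condition we have no meaningful biomass confound.

Next we ask whether equal biomass means equal appetite. If intake scales roughly with mass to the power 0.75, a small fish eats 0.48 of a medium ration and a large fish eats 1.41. That totals about 28.4 rations against 30, or 5% less. Exponents from two-thirds to one give deficits of roughly 2 to 6%, so the choice hardly matters.

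Finally, we are weighing one morning's stomach contents, which reflect digestion as well as feeding. Small fish may empty their stomachs sooner, and different prey digest at different rates. To mislead us badly, that would need a large net bias between treatments. Here the small and large fish bracket the medium ones, so size effects should partly cancel, provided we collect each block together and preserve fish promptly.

We should therefore expect about equal total consumption, with the mixed enclosures perhaps 5% lower, a gap probably lost in enclosure variation. Summed stomach dry mass should also be similar, as an index of recent feeding. A substantially larger difference would point to changed foraging or competition, since the stocking arithmetic cannot explain it.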